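An inhibitor that disturbs two things makes one seem responsible for both. Clodronate liposomes, injected to remove macrophages from a mouse's abdomen, also drain away and remove most of those in the liver. Any resulting change may be blamed on the wrong population.

Guanidine, given to yeast to disable the protein-remodeling chaperone Hsp104, can also suppress growth at room temperature, perhaps by affecting sterol production. The missing colonies then suggest, wrongly, that growth requires the chaperone.

**Exercise**

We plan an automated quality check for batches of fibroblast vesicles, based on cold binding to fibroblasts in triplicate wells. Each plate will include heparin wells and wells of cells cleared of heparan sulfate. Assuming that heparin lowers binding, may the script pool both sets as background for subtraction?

**Solution**

Pooling assumes that the inhibitor does only what removing its target does. Like clodronate and guanidine, heparin reaches further, in this case to other binding partners. If the cleared wells stay bright, the background will be inflated and good batches may fail.

Indeed, heparan sulfate can restrict attachment even though heparin blocks it. Its removal can multiply fibroblast binding by about 2 to 2.5. Because laboratories obtain differing results, establish the direction before writing the script.

Compare heparinase-treated and mock wells, verify digestion by staining, and set gain on the treated wells so that 0.1 to 5 times control is measurable. Keep the two treatments separate, and report each as a fold change over its own control.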